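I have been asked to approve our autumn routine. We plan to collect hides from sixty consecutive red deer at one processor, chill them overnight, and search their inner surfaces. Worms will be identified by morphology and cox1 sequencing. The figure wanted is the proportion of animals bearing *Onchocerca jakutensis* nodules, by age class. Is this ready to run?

We keep only part of each animal, which would lower the count if our target tended to stay with the other part. That happens to *O. flexuosa*: its nodules mostly remain in the back-muscle fascia, so hides cannot establish its rarity, and a survey of species composition needs carcasses as well.

But our question concerns only *O. jakutensis* nodules, and those come away with the hide. We will be holding the right tissue, and I see no reason to add carcass inspection.

I will approve the plan as written. We search each hide, especially the lower back and thighs, confirm the worms' identity, and report the proportion with *O. jakutensis* nodules in each age class.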